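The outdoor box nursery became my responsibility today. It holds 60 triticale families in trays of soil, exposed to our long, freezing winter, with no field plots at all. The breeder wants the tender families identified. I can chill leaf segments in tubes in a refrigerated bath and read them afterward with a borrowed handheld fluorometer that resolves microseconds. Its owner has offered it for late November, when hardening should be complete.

I should borrow it in February instead. Even in boxes, I expect newly hardened leaves to rank survival poorly, so I need uninjured foliage that has weathered prolonged frost.

I'll export Fo, Fm, F300 (300 µs) and FJ (2 ms). Dissipation is D = Fo²/Fm. Family means for trapping (Fo − D), electron transport ((Fo − D)(Fm − FJ)/(Fm − Fo)) and reaction-center density ((Fo − D)(FJ − Fo)/[4(F300 − Fo)]) must all fall as D rises, or I'll repeat later, before spring growth. My setup is unvalidated, so I'll also check recovery of frozen whole plants.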